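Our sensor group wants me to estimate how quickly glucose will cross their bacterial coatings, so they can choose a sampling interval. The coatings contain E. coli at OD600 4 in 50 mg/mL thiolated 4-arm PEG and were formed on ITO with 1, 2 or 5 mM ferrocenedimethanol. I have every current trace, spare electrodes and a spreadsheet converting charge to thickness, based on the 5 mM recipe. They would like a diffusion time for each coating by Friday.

First I must establish which mediator concentrations actually build gel with these cells present. Below about 2 mM, plenty of charge can pass while almost nothing forms, and 2 mM itself is marginal. The cells probably reduce oxidized mediator and send it back to the electrode. Qualitatively, crosslinking rate follows oxidant supply rate minus competing consumption rate, so a long run achieves little when the two nearly balance.

The spreadsheet could therefore assign a thick coating to a nearly bare electrode. Diffusion time scales as L²/D, where L is thickness and D is the diffusion coefficient in the gel, so a threefold thickness error becomes ninefold.

My plan has six steps.

1. I will make a reference at 5 mM and +0.8 V with cells. Extra voltage is unlikely to rescue the dilute recipes.
2. I will cover 0.5–5 mM and 10–120 s, fixing the delay after loading because settling changes cell counts without changing thickness.
3. In all these gels, I will label about 0.1% of the PEG in a color distinct from the cells, then rinse and collect confocal stacks. Cell positions alone would miss empty gel.
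4. For each concentration, I will plot thickness and cell count against Q = ∫I dt, comparing equal charges and noting mean current density, Q/(area × time). Flat thickness calls for more mediator. If similarly sized inert beads allow gelation, that implicates the cells.
5. I will remake failed coatings safely above the threshold before tuning time. At 5 mM, I expect around 60 µm in 60 s, growing roughly with the square root of time and seldom passing 100 µm.
6. I will calculate diffusion times from measured thicknesses only, stating my assumed D.

My report should say that diversion is inferred, and that the threshold comes from one E. coli formulation deposited for up to two minutes. Another organism, mediator or electrode needs fresh calibration.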